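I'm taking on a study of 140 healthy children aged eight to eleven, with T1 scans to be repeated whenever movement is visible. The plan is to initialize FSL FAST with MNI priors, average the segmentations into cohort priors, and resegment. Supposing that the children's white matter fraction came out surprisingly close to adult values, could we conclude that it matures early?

Everyone will ask about fidgeting, but the repeat scans address that. I'm more concerned that each fit starts from a ready-made picture of the answer. If that picture is wrong, the estimated quantities can soak up the discrepancy with no obvious failure. I remember that NMR fits allowing just one curve per crystal class can report a form of fat crystal that is absent, probably because its curve takes up what another cannot describe.

Our ready-made picture is an adult brain, and the tissue fractions would do the soaking up. In adults, MNI initialization alone can bias FAST, seemingly toward white matter, and averaging passes some bias on to cohort priors. If children are affected similarly, we could mistake mislabelled grey matter for early maturation. I can't assume that they are, but I couldn't claim the finding without checking.

I'll keep MNI tissue priors out of the first pass altogether. I'll segment each extracted, bias-corrected brain without priors, look for recurring errors, and average the maps on a template made from these children. Then I'll resegment with those priors in both initialization and final classification, using `-A`, `-a` and `-P`. On held-out, hand-labelled scans, I'll compare Dice overlap and signed volumes for this route, the original and a prior-free run. A truly high white matter fraction should appear in the hand labels too.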